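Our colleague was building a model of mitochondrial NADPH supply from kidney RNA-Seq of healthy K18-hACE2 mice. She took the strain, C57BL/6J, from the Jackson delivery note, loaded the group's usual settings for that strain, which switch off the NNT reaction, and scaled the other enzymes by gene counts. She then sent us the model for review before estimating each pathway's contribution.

These estimates could omit an enzyme that every one of her mice makes. K18-hACE2 has SJL/J ancestry, so even Jackson stock cannot be presumed to have the Nnt deletion. She should search each animal's raw reads for exact 31-base matches to exon 2, which survives the deletion, and exon 9, which does not. Clear support for both means keeping NNT. She should disable it only when exon 9 is absent at a depth where a heterozygote would give comfortably more than five hits. Uncertain animals need PCR for both alleles.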